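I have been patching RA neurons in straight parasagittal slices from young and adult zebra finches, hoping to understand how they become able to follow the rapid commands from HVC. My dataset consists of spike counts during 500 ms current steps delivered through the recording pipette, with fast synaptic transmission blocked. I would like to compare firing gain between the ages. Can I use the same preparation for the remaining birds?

Yes, keep cutting as you are. Slice angle becomes a concern when you measure the number or summed strength of HVC inputs, because severed axons shrink the evoked response. That is the reason for trying a ramp of about 26°. You drive each cell through the pipette, so your measurement does not require a continuous HVC tract, and tilting should make little difference.

Plot firing rate against injected current, fit the slope over the linear range, and compare ages using birds as replicates. Keep temperature and baseline voltage consistent.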